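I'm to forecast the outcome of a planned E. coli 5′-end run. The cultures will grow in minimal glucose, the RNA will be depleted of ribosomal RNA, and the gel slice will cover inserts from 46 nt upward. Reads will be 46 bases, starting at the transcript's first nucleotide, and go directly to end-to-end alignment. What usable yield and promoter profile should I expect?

Anyone's first fear would be ribosomal reads swamping the run, but depletion addresses that. What bothers me is that one inflexible condition decides what gets counted, and nobody examines the rejects. If some true cases lack the required property, they vanish as a group. I remember this from Thetis cells, immune cells in mouse lymph nodes. They're recognised by the factor RORγt, but one subset expresses it so weakly that the gate misses many real members in young animals.

My gate is 46 bases of genomic sequence. A shorter insert has an equally real 5′ end, but more than a few adapter bases will sink its read. So yield could be poor, with the profile tilted against promoters that give short products. And the mapped reads would all look long, apparently vindicating the slice.

I can't treat that slice as a minimum length. Short fragments may diffuse through the gel or pair with longer ones. Neither explanation is tested, but losing about half the reads is possible. I'll plot adapter start positions first, then trim 3′ ends and align. Failures get exact prefix matching, one base shorter each time, to a floor near 15 nt. The gain should roughly agree with the number of adapter-bearing reads long enough to map. I'll report counts split by insert length, as each class may have its own promoter profile.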